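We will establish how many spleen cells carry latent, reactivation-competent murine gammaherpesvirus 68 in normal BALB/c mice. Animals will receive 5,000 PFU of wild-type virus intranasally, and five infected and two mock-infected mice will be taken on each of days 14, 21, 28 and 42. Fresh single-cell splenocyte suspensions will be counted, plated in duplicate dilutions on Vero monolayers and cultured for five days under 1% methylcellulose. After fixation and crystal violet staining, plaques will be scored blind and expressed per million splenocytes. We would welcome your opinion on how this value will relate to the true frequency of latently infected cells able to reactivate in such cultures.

Because intact splenocytes are plated, a plaque could come either from a reactivating cell or from infectious virus already present in the spleen. For the second source to matter, it would have to approach the infectious centre count. That is unlikely with this route and timing. In immunocompetent mice infected intranasally, productive replication occurs mainly in the respiratory tract and is largely cleared by day 14. Splenic infection is by then overwhelmingly latent, with preformed virus typically near or below detection.

The value should therefore be a reasonable estimate of the frequency of cells able to reactivate in these cultures. Methylcellulose limits secondary spread, so each well-separated plaque represents approximately one reactivating cell. As a rough guide, expect tens to hundreds per million splenocytes around day 14, falling to a few per million or fewer by day 42, when enough cells must be plated to give useful counts. Many more cells will carry the genome without reactivating, but they fall outside the quantity you have defined. The design suits its purpose.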